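**Try high-salt sample buffer before scoring a western blot negative**

In western blots of human EBV-positive B cell lines, direct lysis in 4% SDS sample buffer can miss RGC-32 that is present. Adding 300 mM NaCl reveals a faint band in otherwise negative latency I cells and strengthens the band in latency III cells. With standard buffer alone, you would mistake low expression for none and have no band to follow in degradation experiments.

The likely explanation is that salt solubilizes more protein, although it could instead improve loading, band sharpness or transfer. The remedy is the same either way.

For RGC-32 in these cells, use 50 mM Tris-HCl pH 6.8, 4% SDS, 10% glycerol, 1 mM EDTA, 0.01% bromophenol blue, 5% β-mercaptoethanol and **300 mM NaCl**. This improves detection, though complete recovery is not established. Expect latency I cells still to show very little protein despite abundant mRNA. To investigate that gap, keep the salt in your sample buffer for proteasome inhibition or cycloheximide chases. In a chase, include a short-lived control such as MYC and stop before the cells begin dying.

Standard buffer is enough when it already gives a specific band in every sample and you only need to know whether the protein is present. RT-qPCR, polysome mRNA profiles and luciferase assays also need no change.

For other proteins or cell types, the benefit is not established, but the comparison is cheap, so run it when an expected band is missing:

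1. Split your cells and a known expresser into equal pellets.
2. Lyse one pellet of each with salt and one without, handling them identically.
3. Run equal cell equivalents on one blot with a loading control, and compare unsaturated exposures. Equal loading does not prove that your target was fully recovered.
4. Confirm any new band by knockdown, since a faint band can be a cross-reacting protein.

If the positive control works and neither buffer gives a band in your cells, keep the standard buffer, report the protein as undetectable under those conditions, and investigate synthesis and degradation.

Whenever salt reproducibly reveals or strengthens a specific band, use it for every sample you compare. For RGC-32 in EBV-positive B cell lines, include 300 mM NaCl from the start.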